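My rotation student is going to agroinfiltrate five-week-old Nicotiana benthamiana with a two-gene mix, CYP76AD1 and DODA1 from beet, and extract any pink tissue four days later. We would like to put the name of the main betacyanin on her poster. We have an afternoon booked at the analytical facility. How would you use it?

People usually see m/z 551.1 with maximal absorbance at 538 nm and report betanin, but its isomer gomphrenin I gives both readings too. Your mix lacks a glucosyltransferase, and in these leaves it yields mainly gomphrenin I, in small amounts. Spend the afternoon comparing retention times with standards of both compounds. They separate on RP18 with 2–22% acetonitrile in 0.1% formic acid over 20 minutes at 0.6 ml/min. Include leaves co-expressing Db5GT, which make betanin, as a control. Put the name of the matching standard on the poster.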